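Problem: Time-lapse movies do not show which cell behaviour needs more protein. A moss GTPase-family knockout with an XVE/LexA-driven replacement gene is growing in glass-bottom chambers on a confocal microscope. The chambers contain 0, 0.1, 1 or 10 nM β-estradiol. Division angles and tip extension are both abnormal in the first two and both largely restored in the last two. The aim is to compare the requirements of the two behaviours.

Inducible rescue in moss can run its full course below 1 nM, with distinct states only a doubling apart. Both thresholds may therefore lie between your 0.1 and 1 nM chambers, where additional filming cannot separate them.

Remedy: Prepare chambers at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and one at 1 µM. Load protoplasts regenerated for two days, and film five days later. Record the lowest dose restoring each behaviour and report their order. Let the images set these thresholds, since RT-qPCR can be too close to its detection limit to help.

Checks: Solvent-only cells should look null, and treated wild type should look normal. Agreement between 1 and 10 nM does not establish a ceiling, as certain lines require 1 µM. If that chamber gains expression or rescue, fill in the range from 1 nM upward. Even maximal expression may remain below the combined wild-type transcripts of the family.

If the problem persists: Evidence for this window comes from one construct, so build a twofold series around your own transition.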